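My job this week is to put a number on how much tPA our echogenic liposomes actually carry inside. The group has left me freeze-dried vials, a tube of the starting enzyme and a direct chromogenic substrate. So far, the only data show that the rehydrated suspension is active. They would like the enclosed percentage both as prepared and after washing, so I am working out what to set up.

My first instinct is to read the suspension before and after detergent, but that assumes enclosed enzyme is silent. In these particles it can cleave small peptides, so I could get zero from a loaded batch. It is shielded from proteins, however. That rules out a plasminogen-coupled readout for detecting it and makes the inhibitor PAI-1 the right tool.

I will bring the liposomes to 3–5 µM tPA in 20 mM HEPES, 130 mM NaCl, pH 7.4, and treat free enzyme identically. I need four tubes at matching final volumes: A with buffer, B with PAI-1, C with Triton X-100, and D with both. Triton goes in first at 0.5%, followed by active PAI-1 at two to four times the molar amount of tPA. Each gets five minutes at room temperature.

Next come a 40-fold dilution and serial dilutions in buffer containing 1 mg/mL BSA. Each well receives 100 µL of sample and 100 µL of 2 mM substrate. I will keep only blank-corrected initial slopes at 405 nm that scale with concentration.

I must remember that color in B is expected. If D falls far below it, **100 × B/A is my answer**, and 100 × D/C is the background. Free tPA should be nearly dead with inhibitor, and B should level off as I add more.

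For the washed figure, I will spin at 14,000 × g for 20 minutes, wash in physiological buffer and assay every fraction. I may lose about half the activity. Whatever PAI-1 still inhibits in the pellet is surface-bound.

Support for this rests on one formulation, and findings elsewhere are mixed, so I will compare A with C after correcting for Triton's effect on free enzyme. If corrected C is clearly larger, I will put it into 100 × [1 − (A − B)/C] instead. Either way, I can claim shielding, but not an exact location.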